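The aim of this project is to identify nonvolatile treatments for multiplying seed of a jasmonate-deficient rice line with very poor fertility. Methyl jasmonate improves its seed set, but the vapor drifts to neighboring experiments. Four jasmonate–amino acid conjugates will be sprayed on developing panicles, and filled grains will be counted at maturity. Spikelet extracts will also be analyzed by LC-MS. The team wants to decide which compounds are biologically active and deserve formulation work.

No candidate will be rejected for low activity unless identically applied jasmonoyl-isoleucine (JA-Ile) reproducibly improves seed set. In Arabidopsis, this active hormone essentially fails as a floral spray even though methyl jasmonate works, apparently because conjugates reach enclosed anthers poorly. The evidence is narrow and may not extend to rice, so a pilot will precede the screen.

At least six plants per group will receive 0.1% Tween-20 vehicle, 500 µM JA-Ile or 440 µM methyl jasmonate daily for two weeks, with methyl jasmonate plants housed separately. These starting conditions are borrowed from Arabidopsis. We will report responding plants and filled grains per plant against vehicle.

Failure of methyl jasmonate will trigger troubleshooting. Failure of JA-Ile alone will trigger a change of route, such as application inside florets, or a move to COI1–JAZ binding with several rice JAZ proteins. Spikelet concentrations will not count as proof of delivery, since they do not locate the compound.

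After JA-Ile succeeds, candidates will run beside all three controls. Failures will be classed as less active or less well delivered, and successes may reflect conversion to JA-Ile.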